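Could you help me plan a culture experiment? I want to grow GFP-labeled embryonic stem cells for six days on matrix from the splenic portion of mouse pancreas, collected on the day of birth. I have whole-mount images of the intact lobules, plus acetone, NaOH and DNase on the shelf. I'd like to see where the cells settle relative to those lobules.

Order EDC hydrochloride before you collect anything. Your three reagents alone will leave collapsed lobules, even with dilute alkali, because matrix at birth seems unable to support itself. EDC crosslinks it while the resident cells still maintain its shape.

Use a shaker, and wash well with ultrapure water between treatments.

1. Most importantly, start with intact, fresh tissue in just-prepared 5 mM EDC in 0.1 M MES, pH 4.7. Allow 5 minutes at room temperature, keeping Tris and EDTA out.
2. Give it two 1-hour acetone baths.
3. Clear it in 10 mM NaOH, stopping at full transparency, near 20 minutes.
4. Apply roughly 500 U of DNase I at 37°C for 2 hours.
5. Allow three days in PBS with penicillin and streptomycin, then 4 hours in medium.

Preservation has only been judged visually, so compare lobules and laminin continuity against native and EDC-free samples. Before seeding, rule out leftover nuclei, cytoplasm and E-cadherin. Your cells should survive six days, but expect most to remain outside, with some between lobules.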